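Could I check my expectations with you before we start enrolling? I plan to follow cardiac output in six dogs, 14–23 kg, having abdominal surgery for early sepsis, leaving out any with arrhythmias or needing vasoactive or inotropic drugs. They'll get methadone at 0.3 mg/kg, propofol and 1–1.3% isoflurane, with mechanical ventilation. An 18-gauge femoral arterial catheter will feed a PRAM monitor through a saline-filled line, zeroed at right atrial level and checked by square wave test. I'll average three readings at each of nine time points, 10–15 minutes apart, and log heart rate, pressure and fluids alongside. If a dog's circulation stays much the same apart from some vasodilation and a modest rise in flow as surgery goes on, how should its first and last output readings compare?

PRAM estimates stroke volume from the systolic area of the arterial waveform and an impedance term derived from its shape, then multiplies by heart rate. The main question is whether vasodilation could alter that shape enough to hide a real rise in flow. A steady calibration bias would largely cancel when a dog is compared with itself, so reversing the trend would require an error that changes during surgery by more than the flow does. That is credible in profound vasoplegia or with abrupt vasopressor effects. It is less likely here, because impedance is re-estimated on each beat, the femoral site is relatively central, and dogs with arrhythmias or needing vasoactive support are excluded.

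A second risk is that damping changes over the roughly 80–120 minutes of recording, since PRAM depends on fine waveform detail. A clot or bubble could shift the readings substantially, but an 18-gauge catheter with a satisfactory square wave response makes this an occasional, detectable fault. Repeating the flush test before the final readings would cover it.

The last output reading should therefore be modestly higher than the first, with calculated vascular resistance lower and mean pressure similar or slightly reduced. A very small rise, roughly 10% or less, could be lost in ordinary variation in an individual dog. The logged heart rate and fluids will help show whether the increase came from rate or stroke volume. The plan is suitable for following that trend, although it will not establish the accuracy of the absolute values.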